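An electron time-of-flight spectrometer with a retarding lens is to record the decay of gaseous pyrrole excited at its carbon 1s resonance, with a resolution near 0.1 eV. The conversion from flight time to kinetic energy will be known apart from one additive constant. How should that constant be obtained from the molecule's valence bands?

A hasty calibration could overestimate every kinetic energy, because pyrrole's first vibrational origin can become unidentifiable here. Energy conservation gives KE = hν − BE_origin − E_vib, so mistaking an excited level for the origin adds E_vib to the scale.

You therefore need a recognisable feature. Overlay unaligned binding energy spectra from on resonance and several eV below, with identical slits and retardation. Keep the origin if identifiable. Otherwise, try the less changed second band's 9.2 eV peak. If it stays measurable and stationary, add (hν − direct binding energy) − measured kinetic energy to the axis.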